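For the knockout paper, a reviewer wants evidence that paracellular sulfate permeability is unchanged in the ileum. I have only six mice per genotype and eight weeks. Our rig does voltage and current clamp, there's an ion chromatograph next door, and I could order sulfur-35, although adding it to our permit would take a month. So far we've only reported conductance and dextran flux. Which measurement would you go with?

I'd go with sulfur-35 flux under voltage clamp and apply for the permit today. It measures sulfate directly, which conductance and dextran cannot, and voltage dependence helps separate junctional passage from transport by NaS1 and anion exchangers.

- Use the waiting month to practise on spare wild types, leaving three weeks for the twelve mice and one for analysis.
- Mount up to four ileal pieces per mouse with 1 mM sulfate on both sides, pairing them by conductance for opposite directions. Add about 1 µCi/mL to the donor side and equilibrate for 30 to 45 minutes.
- Collect 20 to 30 minute fluxes at 0, +20 and −20 mV, varying the order and allowing settling time. Finish within about two and a half hours, because mouse ileum deteriorates quickly.
- Compare the two directions at 0 mV, where passive fluxes should match. Even near saturation, NaS1 may supply much of the absorptive flux at 1 mM, so that flux alone could hide a junctional change.
- Plot flux against the electrodiffusion term for a divalent anion. The slope estimates paracellular permeability, most cleanly in the serosal-to-mucosal direction because NaS1 is electrogenic.

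Average by mouse and report the genotype ratio with its confidence interval, since six per group can only exclude fairly large changes.

If the permit stalls, use ion chromatography with about 20 mM serosal sulfate and an osmotically matched, sulfate-free mucosal buffer. Pilot that now, checking tissue sulfate release and chloride interference. Sulfate dilution potentials are quicker, but sodium permeability dominates them in the ileum, so I'd use them only as supporting evidence.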